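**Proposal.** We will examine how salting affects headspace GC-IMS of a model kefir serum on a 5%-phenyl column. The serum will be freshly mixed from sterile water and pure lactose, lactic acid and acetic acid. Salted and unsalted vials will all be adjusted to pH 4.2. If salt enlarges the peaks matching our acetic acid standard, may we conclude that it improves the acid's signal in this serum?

**Review.** A pH shift could change the acid's volatility, but you have matched pH.

I also considered mistaken identity, which arises when another component shares the target's signature. In real kefir, ethyl acetate and diacetyl can supply three apparent acid peaks while 700 mg/L of acid goes unseen. Reports are mixed, so work on ferments calls for checking those standards and a low-yeast product with as much acid.

Your serum, though, contains neither aroma compound and no microbes to make them. Larger peaks would support your conclusion, so proceed as written with the acid standard.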